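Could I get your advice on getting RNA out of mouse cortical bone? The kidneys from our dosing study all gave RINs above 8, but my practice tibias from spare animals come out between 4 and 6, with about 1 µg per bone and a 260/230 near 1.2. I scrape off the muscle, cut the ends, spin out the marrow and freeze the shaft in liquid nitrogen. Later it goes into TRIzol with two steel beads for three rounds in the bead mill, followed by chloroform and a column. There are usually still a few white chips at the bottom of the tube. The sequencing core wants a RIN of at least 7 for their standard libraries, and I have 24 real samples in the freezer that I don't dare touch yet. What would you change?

I'd grind the bone to powder while it is still frozen. Those white chips suggest incomplete disruption, so the interior thaws and degrades before TRIzol reaches it. Use a pulverizer or mortar chilled in liquid nitrogen, tip the powder straight into 1 mL of cold TRIzol and mix immediately.

Heat from milling is the next suspect, so limit it to one or two 30 second bursts with cooling between. Slow dissection also matters, and I'd aim to freeze each bone within a few minutes.

Spin out the mineral at 12,000 g for 5 minutes at 4 °C before adding chloroform. The low 260/230 is probably guanidine or phenol carryover, which a second chloroform extraction, an extra column wash and a dry spin should improve. Include DNase on the column. Your 1 µg yield is plenty.

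Test this on three or four spare mice, taking one tibia through each method. If powdering doesn't help, try a bone frozen immediately with minimal cleaning. A good RIN there points to damage during dissection, which your stored samples may share.

Start the real samples, in small batches balanced across groups, once spares collected the same way reliably exceed 7. If they stall at 5 or 6, ask the core for DV200 values and rRNA depletion libraries for all 24, which usually work well at that quality.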